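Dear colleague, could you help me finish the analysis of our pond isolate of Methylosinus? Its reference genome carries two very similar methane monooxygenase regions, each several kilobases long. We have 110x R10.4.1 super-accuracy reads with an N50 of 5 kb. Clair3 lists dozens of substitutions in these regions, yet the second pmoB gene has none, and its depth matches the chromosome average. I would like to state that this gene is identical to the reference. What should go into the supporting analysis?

That statement needs reads you can assign confidently to the second copy. Where a long duplication carries many variants, reads may align to the wrong copy and dilute a real allele until Clair3 says nothing. Exchange in both directions preserves depth, and neighbouring SNPs can still be called correctly. Here is my plan.

1. Align the reference to itself to locate the duplication's ends.
2. Tabulate bases across both copies. Flag mixtures well above single-copy noise, particularly those containing the other copy's base.
3. Run Medaka with the model matching your basecaller. It may recover omitted SNPs, but the evidence is narrow, so verify its calls in the next step. Most other callers can share Clair3's blind spot.
4. Spend most of your effort on reads extending well into unique sequence, preferably at both ends. Count them, because your N50 does not guarantee enough. Build each copy's consensus from them and compare it with the reference.
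5. Confirm that the mixtures vanish. If they remain, investigate an extra copy or a mixed culture.

Without that support, write "no variants called; sequence unresolved in a variant-dense repeat."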